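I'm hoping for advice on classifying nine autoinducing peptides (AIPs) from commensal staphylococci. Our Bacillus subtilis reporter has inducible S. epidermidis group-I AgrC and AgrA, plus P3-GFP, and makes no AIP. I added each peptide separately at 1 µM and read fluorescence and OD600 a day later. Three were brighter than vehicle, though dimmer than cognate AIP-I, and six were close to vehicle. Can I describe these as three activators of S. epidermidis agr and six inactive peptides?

Either group could contain inhibitors. Some peptides that block agr natively stimulate it in B. subtilis, while others show little until they have an agonist to compete with. I would proceed as follows.

First, measure F, the blank-corrected fluorescence per OD600, in uninduced cells and in induced cells given vehicle or saturating AIP-I. Basal AgrA activity can squeeze some reporters to a twofold range. If vehicle is bright, check an AgrA-only strain and titrate the inducer, rechecking growth and inhibitor responses.

Next, run known inhibitors alone beside your peptides. Calculate (F_peptide − F_vehicle)/(F_AIP-I − F_vehicle), keeping negative scores. Even a wide range does not prevent inhibitors from scoring positive.

Most importantly, test all nine at 1 µM against 200 nM AIP-I. Any that brightens cells alone but dims them in competition is a partial agonist here and may inhibit natively. Rank by titration, since one dose can hide large differences.

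Finally, confirm your calls in an S. epidermidis reporter. Most peptides keep their direction, but too few have been examined to predict the exceptions.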